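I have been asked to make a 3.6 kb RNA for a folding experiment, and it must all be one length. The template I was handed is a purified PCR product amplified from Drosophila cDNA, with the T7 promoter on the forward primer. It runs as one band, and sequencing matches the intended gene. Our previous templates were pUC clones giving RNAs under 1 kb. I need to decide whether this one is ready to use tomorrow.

I should use this amplicon as it is in an ordinary run-off reaction. I would redesign if its length came from plasmid backbone containing a pUC origin, since crossing that region can halt around half of T7 polymerases. This DNA came straight from fly cDNA, so there is no plasmid origin to cross. Tomorrow I will transcribe a small amount, treat it with DNase and run the usual denaturing gel, as any new sequence might have stops of its own. If I get one band at 3.6 kb, I will scale up.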